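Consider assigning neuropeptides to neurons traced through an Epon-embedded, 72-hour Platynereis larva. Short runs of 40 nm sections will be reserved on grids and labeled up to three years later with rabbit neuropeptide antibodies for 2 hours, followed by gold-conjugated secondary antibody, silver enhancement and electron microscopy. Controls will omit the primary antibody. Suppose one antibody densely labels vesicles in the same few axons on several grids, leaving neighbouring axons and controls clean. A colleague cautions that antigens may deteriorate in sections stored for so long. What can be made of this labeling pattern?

I'll picture what a peptide in one of these vesicles goes through. Within minutes of fixation it is cross-linked to its densely packed neighbours, and it is then dehydrated and locked in cured resin. Those are its harshest hours. After sectioning it sits dry and immobile, with no active proteases and no liquid to carry it elsewhere. If it lies at the cut face, it may slowly oxidise. Years later it is wetted and has two hours to meet an antibody, which needs only a short stretch of sequence to be intact.

Could storage have spoiled that stretch? Some loss is possible, but it would weaken the signal. To undermine this result, ageing would have to create binding sites confined to the vesicles of the same few axons on separate grids, while sparing their neighbours. I see no plausible way for it to do that. Dense labeling shows that ample epitope survived, and the clean controls argue against stray secondary antibody or silver deposits.

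I also wonder whether the antibody could be recognising a related peptide with a similar ending. Omitting the primary doesn't test that, so the exact molecular identity rests on the antibody's characterised specificity. Nothing in this pattern suggests a problem, though.

I would accept the labeling as real and assign those traced neurons as immunoreactive for that neuropeptide. My colleague's caution would matter for an antibody that gave no signal, or for comparing gold counts between grids of different ages, but it doesn't weaken these positive assignments.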